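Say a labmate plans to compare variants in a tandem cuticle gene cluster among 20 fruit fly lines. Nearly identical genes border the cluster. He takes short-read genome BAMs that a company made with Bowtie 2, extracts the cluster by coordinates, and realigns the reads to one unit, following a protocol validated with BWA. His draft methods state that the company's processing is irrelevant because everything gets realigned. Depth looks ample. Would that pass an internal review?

It should go back for revision, because only the extracted reads get realigned. The company's pipeline has already decided which reads lie in the cluster and which lie in the bordering genes. Ample depth doesn't show that he has the reads the protocol was validated on.

His calls are not necessarily wrong. The loss of accuracy is known from human short-read exomes at the LPA KIV-2 repeat, with Sentieon alignments entering a BWA workflow. For fly genomes aligned with Bowtie 2, it is a possibility of unknown magnitude, and it implies no general weakness in that aligner.

He should recover all reads for each line and map them to the complete fly genome, matching the protocol's BWA version, options and reference. He should then repeat the extraction, single-unit alignment and calling. Skipping the genome step and sending every read to one unit would invite false calls from the neighbors. A large collection would justify trying about eight lines both ways first, but with 20 he should simply remap them all and replace the sentence in his methods.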